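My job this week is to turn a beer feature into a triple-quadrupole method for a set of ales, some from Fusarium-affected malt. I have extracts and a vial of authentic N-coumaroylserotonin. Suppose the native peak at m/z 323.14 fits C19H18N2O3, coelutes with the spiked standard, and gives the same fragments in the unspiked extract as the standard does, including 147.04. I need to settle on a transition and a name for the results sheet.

I should build the method on the standard, using 323.1 → 147.04. That approach goes wrong when the native peak is an isomer, as in small-scale lager from barley heavily inoculated with Fusarium culmorum. There, the elevated feature elutes apart from N-coumaroylserotonin and gives 131.05 in place of 147.04, so the standard's transition could miss it. My peak coelutes with the spike and yields the same acyl ion on its own, which is the agreement I need. I'll optimize on the vial, calibrate as usual and enter the compound as N-coumaroylserotonin.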